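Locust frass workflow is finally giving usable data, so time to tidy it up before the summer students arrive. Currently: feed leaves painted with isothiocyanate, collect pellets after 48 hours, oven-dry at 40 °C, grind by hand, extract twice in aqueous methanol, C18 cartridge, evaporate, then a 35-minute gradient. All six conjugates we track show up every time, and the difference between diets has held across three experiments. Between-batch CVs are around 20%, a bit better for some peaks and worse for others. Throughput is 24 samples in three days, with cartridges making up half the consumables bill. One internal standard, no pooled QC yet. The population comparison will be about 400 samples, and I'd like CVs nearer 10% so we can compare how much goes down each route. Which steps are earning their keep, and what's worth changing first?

I'd change collection and drying first, and add a pooled QC now. Two days in the cage plus a warm oven lets enzymes, microbes and plain chemistry interconvert conjugates, so even a reproducible diet difference may not reflect the true split between routes.

Collect pellets within two hours, pool them, and compare immediate extraction, freeze-drying, oven-drying, and your full 48-hour routine, with five replicates each. Use full scan if available, since fresh frass may contain precursors of your six peaks. If one of the six is the cyclic mercaptopyruvate conjugate, look before and after the cartridge for its amino analogue, 0.984 Da lighter, which can convert to it during cleanup and be miscounted as transamination. Comparing repeat injections with repeat extractions will also locate the scatter.

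Then I'd work in this order:

- Collect as often as that test requires, store at -80 °C and freeze-dry. Keep the oven only if it matches fresh extraction.
- Make enough QC powder for the whole study and extract three aliquots per batch. Inject pooled extract every eight to ten samples.
- Replace hand grinding with a bead mill, about two minutes at 25 Hz, to remove differences between students.
- Extract 10 to 20 mg in 1 mL of cold 70% methanol, adding internal standard at the start. Try 0.1% formic acid, which stabilises dithiocarbamates, but check all six tolerate it. Drop the second extraction if the first consistently recovers over 90%.
- Try spinning and diluting five- to tenfold with water in place of cartridges and evaporation. This is your biggest saving, provided weak peaks remain quantifiable and spikes read 80 to 120%. Otherwise, use 96-well SPE.
- Shorten the gradient last, aiming for 12 to 15 minutes with isomers still resolved.

Comparing routes needs a calibration curve for each conjugate because responses differ. Add internal standards, ideally labelled, for the worst peaks, and record leaf eaten and total frass mass so you can express results against dose.

Before starting the 400, run three pilot batches to see whether you're near 10%, then fix the protocol and randomise populations across batches and students.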